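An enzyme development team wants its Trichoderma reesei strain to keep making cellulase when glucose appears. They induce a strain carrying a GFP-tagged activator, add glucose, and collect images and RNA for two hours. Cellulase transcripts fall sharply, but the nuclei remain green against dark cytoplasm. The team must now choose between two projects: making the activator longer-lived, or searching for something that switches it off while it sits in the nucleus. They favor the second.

**Question 1. Do the images justify that choice?**

No. The choice assumes that the activator is still there. GFP is protease-resistant and can remain fluorescent after its partner has been broken down. Free GFP also appears to cross nuclear pores poorly in this fungus, so the same pictures could arise from an activator that is largely gone. So far, only the persistence of fluorescence is established.

**Question 2. Which experiment should come first?**

They need an anti-GFP Western blot matched in time to the images.

1. Test both tag orientations in a deletion strain, and use one that restores function.
2. Repeat the glucose addition, freezing biomass immediately at each imaging time. Extract cold with protease inhibitors.
3. Load about 20 µg per lane, and keep the membrane from the full-length fusion down to free GFP, about 27 kDa.
4. Include an untagged strain, a much smaller load of a GFP-only strain, and a stable fusion to help detect breakdown during extraction. Image the GFP-only strain to see whether GFP equilibrates across the nuclear envelope.
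5. Quantify unsaturated bands. Record the loading-normalized full-length signal and the intact fraction, which is full-length signal divided by the sum of all GFP-specific bands.
6. Compare these with the transcripts, and blot nuclear fractions to establish nuclear amounts.

**Question 3. How does the outcome guide the decision?**

If the full-length band holds and the intact fraction stays high, the fluorescence is trustworthy and seeking an off switch is reasonable. If the band fades while fragments accumulate, loss of activator becomes a candidate explanation. They should then add cycloheximide, starting around 50 µM, and see whether the band disappears faster than the fluorescence. The size of the bias is not established, degradation inside nuclei is inferred, and some fusions stay mostly intact, so this fusion needs its own test.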